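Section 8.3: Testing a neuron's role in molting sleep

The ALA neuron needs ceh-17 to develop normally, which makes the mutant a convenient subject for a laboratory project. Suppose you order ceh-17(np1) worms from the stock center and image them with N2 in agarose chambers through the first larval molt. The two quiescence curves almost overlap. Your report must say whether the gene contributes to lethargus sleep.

Overlapping curves cannot settle this, because the stock's background conceals a quiescence deficit. It carries fln-2(ot611), although another variant could be responsible. Genotype fln-2 in all strains, including crossing males. Backcross to verified wild type, retaining np1 and eliminating ot611, then image wild type, stock and outcrossed animals together. Expect the outcrossed mutants to sleep less.

Also plot each sleep bout's length against that of the motion bout before it, and compare slopes between genotypes, allowing for repeated measurements within worms. Wild type repays longer activity with longer sleep, and this response is impaired in both mutant backgrounds.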